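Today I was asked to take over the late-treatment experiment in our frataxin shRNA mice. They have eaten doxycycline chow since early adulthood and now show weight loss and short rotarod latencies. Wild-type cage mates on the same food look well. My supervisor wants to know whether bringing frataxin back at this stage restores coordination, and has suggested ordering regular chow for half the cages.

Regular chow would tell me whether the syndrome is reversible. It cannot tell me that frataxin is responsible, because I would also be removing a drug that impairs mitochondrial translation. The healthy cage mates offer little reassurance, since deficiency may be what makes the dose harmful. Either explanation predicts a genotype × withdrawal interaction.

So the decisive groups must stay on medicated chow. I will balance them for latency and randomize them to AAV carrying shRNA-resistant frataxin or to empty vector, with regular chow as a third arm. I need a dose pilot first, aiming near normal in nervous tissue while watching the heart, where excess frataxin can be lethal.

I will track weight and rotarod for twelve weeks or so, sampling tissue protein at the start, early and at the end. Gains over empty vector would support rescue. If there are none, I will examine delivery, toxicity and neuron loss.

Other labs' findings on this drug sensitivity are mixed, so I should also try our chow on mice made frataxin-deficient without doxycycline.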